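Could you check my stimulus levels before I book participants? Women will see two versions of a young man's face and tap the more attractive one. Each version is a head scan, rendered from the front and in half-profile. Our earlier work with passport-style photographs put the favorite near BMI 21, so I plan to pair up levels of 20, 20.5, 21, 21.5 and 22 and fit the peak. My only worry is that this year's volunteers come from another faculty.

The switch to scans matters much more than the new volunteers. Young men's faces tend to be preferred heavier in two-view 3D than in frontal photographs, while a similar set of raters changes little. Add about 1.4 BMI units to your photographic optimum. That predicts 22.4, beyond your heaviest stimulus, so your design could miss the peak entirely.

Here is what I would do.

1. Use fifteen levels from BMI 18 to 26.
2. Prepare photographic and 3D versions of the same men, with transforms built from the same people.
3. Have each pilot participant judge both formats in randomized blocks.
4. Fit her peak in each, subtract the photographic peak from the 3D peak, and average those differences.
5. Compare each format with the faces' original BMI before claiming that women favor slimming.

The 1.4 is provisional, since it rests on one laboratory's slider tasks with a few young white male faces. Let your pilot's 3D peak set the center of the final forced-choice range.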